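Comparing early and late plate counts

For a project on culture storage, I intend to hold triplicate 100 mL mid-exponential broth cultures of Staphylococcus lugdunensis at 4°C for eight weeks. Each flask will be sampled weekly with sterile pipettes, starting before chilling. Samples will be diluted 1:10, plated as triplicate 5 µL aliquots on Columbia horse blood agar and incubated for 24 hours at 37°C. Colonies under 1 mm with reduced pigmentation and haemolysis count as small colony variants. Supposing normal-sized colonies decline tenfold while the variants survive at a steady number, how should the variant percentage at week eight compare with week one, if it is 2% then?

What does our plate actually respond to? It scores anything that stays small and pale after 24 hours, so let's imagine there were no variants and ask what else could look like them.

A contaminant could. To matter, though, it would have to rival variants numbering very roughly a million per mL. A stray cell from sterile sampling would need extensive growth at 4°C. Cold-tolerant organisms can manage that, but they are unlikely to enter all three flasks, and many grow poorly at 37°C. Identifying a few small colonies would settle it.

Crowding also makes colonies small. At roughly 10⁸ cells per mL, a single 1:10 dilution puts about 50,000 cells in each spot, which would be confluent. We therefore need 1:10 to mean serial tenfold steps, continued until colonies are well separated.

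Now we start with 100 colonies, 2 variant and 98 normal. By week eight we have 2 and 9.8, giving 2/11.8, or about 17%. With countable plates, we should see that roughly 8.5-fold rise in percentage without any new variants arising, so we should report variant counts per mL alongside it.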